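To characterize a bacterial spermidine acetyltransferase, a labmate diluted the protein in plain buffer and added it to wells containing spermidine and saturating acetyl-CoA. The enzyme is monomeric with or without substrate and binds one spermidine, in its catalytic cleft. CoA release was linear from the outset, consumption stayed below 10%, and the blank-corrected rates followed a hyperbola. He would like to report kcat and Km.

His procedure is sound. Dilution without polyamine is a concern for SpeG, where substrate also occupies an allosteric site between subunits and prior exposure can greatly increase activity. This enzyme remains a monomer and binds spermidine only where it is acetylated, so it has no such site to prime. Adding it last is appropriate.

He should fit v = Vmax·S/(Km + S), with S as the spermidine concentration, and divide Vmax by the enzyme concentration to obtain kcat. He can then report both constants with their uncertainties and the assay conditions.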